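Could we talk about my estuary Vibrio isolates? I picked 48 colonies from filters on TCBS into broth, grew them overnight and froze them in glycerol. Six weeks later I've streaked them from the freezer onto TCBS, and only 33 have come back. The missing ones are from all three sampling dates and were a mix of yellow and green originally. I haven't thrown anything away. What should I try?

Try the missing fifteen without selection first, as there's a good chance several are alive. Freezing injures Vibrio, and the bile salts in TCBS can stop damaged cells from growing. Losses across dates and colours fit that well.

Keep the vials on dry ice and scrape a generous amount onto marine agar or tryptone soya agar with 2% total NaCl. Put another scrape into 5 mL of the equivalent broth. Incubate at 25 to 28°C for up to three days, plating any broth that turns cloudy. Include one of the successful 33 as a control, and return to TCBS only once growth is healthy.

If they grow now, it was injury or too small an inoculum. If only the control grows, the stocks probably have few survivors, perhaps from poorly mixed glycerol, warming or storage at minus 20°C. As a last attempt, thaw the vial, put it all into 10 to 20 mL of broth and give it a week. Any original plates or broths are worth enriching too. Check the purity and identity of whatever returns, since TCBS also admits other genera.

Make duplicate stocks from fresh growth in salted broth with 15 to 20% glycerol, mixed well and held at minus 80°C. Keep working cultures at room temperature, because many vibrios survive poorly in the fridge.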